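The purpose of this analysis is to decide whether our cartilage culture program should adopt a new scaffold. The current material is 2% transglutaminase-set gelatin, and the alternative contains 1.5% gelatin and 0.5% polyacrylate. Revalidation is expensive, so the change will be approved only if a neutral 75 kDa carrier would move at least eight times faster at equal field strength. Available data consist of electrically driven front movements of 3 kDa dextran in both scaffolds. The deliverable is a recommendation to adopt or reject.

A verdict based on the existing ratio could reject a scaffold that meets the requirement. Despite their low polymer content, gelatin may pass carrier-sized molecules at about half the small tracer's speed, while the blend may pass them about 50% faster than it. An apparent fourfold benefit could thus conceal a twelvefold one. This reversal is not found uniformly, so we will verify it in our materials.

Neutral 3, 10 and 70 kDa dextrans will be run in culture medium, with a minimum of three channels per scaffold. Field will equal current times measured resistance divided by channel length, with resistance monitored throughout. Mobility will equal the difference between front speeds in equally long on and off periods, divided by field.

For each scaffold we will plot mobility against size and report S = μ_70/μ_3. The decision statistic will be ratio_70 = ratio_3 × S_blend/S_gelatin, using only the new runs. Any S above one will prompt a tracer charge check. We will recommend adoption if the statistic's confidence interval lies above eight.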